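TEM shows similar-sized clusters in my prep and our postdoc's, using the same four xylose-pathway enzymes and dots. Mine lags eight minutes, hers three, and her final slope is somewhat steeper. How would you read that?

My best guess is that your clusters contain less active enzyme at a downstream step, or were assembled in a different order. The lag reflects how long intermediates take to reach steady state, while the final slope mostly reflects the limiting step. A much longer lag with only a modest slope loss therefore suggests a weak step after the first, or poorer channeling between steps. TEM mainly shows the dots, and drying can itself cluster them, so matching images say little about the enzymes.

I'd consider these causes, in order:

1. One enzyme stock has lost activity or its concentration is overestimated. Assay each enzyme from both of your working stocks, then replace the weak one or load by activity.

2. You add things in a different order, which I'd suspect first if you share stocks. His-tagged multimeric enzymes cross-link dots quickly, so order probably sets their neighbors. Adding them to the dots in pathway order, ten minutes apart, can give higher flux than premixing, and reverse order lower. This may not hold for your cascade, so ask how she adds both enzymes and dots, and compare her sequence, yours and pathway order.

3. One enzyme is binding poorly. Leftover imidazole or adding it last to crowded dots could leave it in solution. Look for free protein on a native gel, then desalt the stocks and try adding a quarter of the dots before each enzyme.

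4. Your assay starts differently. Cold reagents can easily add five minutes, and degraded cofactor can lower the slope. Use the same prewarmed mix and start with the same reagent.

The quickest first test is to run both preps side by side yourself, in triplicate with one master mix. If the gap disappears, it was the assay. If it stays, spike separate portions of yours with each free enzyme, at several times the original amount. The one that pulls the lag toward three minutes identifies the weak step, especially if it does little for hers. Measure the lag by extrapolating the linear portion back to baseline, and run for at least 30 to 40 minutes if substrate allows, since your slope may still be climbing.

If nothing stands out, assemble a batch each from the other's stocks while watching one another. That shows whether the difference follows the materials or the method, and often reveals a step that never got written down.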